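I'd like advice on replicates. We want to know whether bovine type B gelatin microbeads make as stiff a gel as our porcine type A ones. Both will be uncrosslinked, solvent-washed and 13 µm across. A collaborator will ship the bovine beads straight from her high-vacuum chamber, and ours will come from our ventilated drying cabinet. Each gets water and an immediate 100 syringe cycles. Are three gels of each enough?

Before choosing a number, notice that your materials will differ in processing as well as in origin, and that your test is a quick one. Powders dried by different routes can take up water at different rates. A test that ends early will favour the faster one, whatever each could eventually achieve, and more repeats only make that bias look convincing.

Porcine type A beads hydrate and stiffen more slowly after high vacuum, even without heat, probably because they are sheared before their surfaces can adhere. Evidence is limited to one gelatin, so for bovine beads this is a suspicion. If it holds, you would blame the gelatin source for softness that came from the chamber.

Ask for both lots to be air-dried for 24 hours at atmospheric pressure, 25 °C and about 25% relative humidity, with no vacuum afterwards. Time a 20 µL droplet on each, taking about one second as the porcine benchmark. If her process can't change, make six gels per material, mixing three immediately and three after an hour in water, with equal cycles and trapped air. If slow hydration is holding the bovine beads back, resting should narrow the gap. Use the scatter among the rested gels to size the main comparison, and give both materials that hour throughout.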